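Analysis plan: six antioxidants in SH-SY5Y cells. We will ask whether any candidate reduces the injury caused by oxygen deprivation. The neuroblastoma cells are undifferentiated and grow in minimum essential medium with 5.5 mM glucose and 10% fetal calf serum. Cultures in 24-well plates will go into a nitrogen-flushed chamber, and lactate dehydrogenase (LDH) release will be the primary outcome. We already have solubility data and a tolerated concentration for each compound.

The exposure medium will retain 10% serum. Omitting it would reduce LDH background and drug binding, but could abolish most of the injury. Serum stimulates protein synthesis, a major ATP expense, whereas resting cells can apparently meet their needs through glycolysis. We will neither starve cultures beforehand nor assume that reduced serum is adequate.

1. **Establish the injury.** A pilot will cross hypoxia and normoxia with full and no serum at 24, 48 and 72 hours. This is necessary because the serum effect is known from one line, and results elsewhere are mixed: cutting serum increases hypoxic death in some non-neuronal tumour lines. We will select conditions giving clear but incomplete injury above matched normoxia.

2. **Expose the cultures.** Fresh complete medium will equilibrate under 95% N₂/5% CO₂ for about 15 hours. Immediately before hypoxia, we will replace the old medium with 500 µL per well containing compound or vehicle. Normoxic controls will receive matching aerated medium.

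3. **Confirm that protection is detectable.** Each run will include 5 µg/mL cycloheximide, which should protect by blocking translation.

4. **Calculate the outcome.** Percent release will be 100 × (sample − blank)/(maximum − blank). Cell-free blanks of the same medium will correct for serum LDH. Each condition will have its own Triton-lysed maximum wells because growth will differ. Candidates will be compared with hypoxic vehicle across independent runs.

5. **Check energy failure.** We will measure ATP per unit protein at about 12 hours. Caspase-3 will not serve as an endpoint because it can remain inactive during this injury.

6. **Interpret the result.** If vehicle wells show little damage, we will check serum, growth state and oxygen leaks before judging any compound. Protective candidates will undergo a protein synthesis assay, since reduced ATP demand could explain a benefit that we might otherwise attribute to antioxidant activity.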